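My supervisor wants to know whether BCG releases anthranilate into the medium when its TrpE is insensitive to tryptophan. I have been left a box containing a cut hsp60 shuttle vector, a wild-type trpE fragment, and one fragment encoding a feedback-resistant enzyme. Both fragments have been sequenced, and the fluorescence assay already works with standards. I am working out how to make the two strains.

I must electroporate the desalted mutant ligation directly into BCG. The hsp60 promoter also fires in DH5α, where this allele may prove unclonable however well the wild type behaves. It probably upsets chorismate metabolism, although that is unconfirmed, and I cannot rely on rich plates or an absent partner subunit to spare the cells. I will plate the full recovery with selection and wait three weeks. Then I will identify clones by junction PCR and sequence the amplified promoter and gene, without ever passing the plasmid back through E. coli.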